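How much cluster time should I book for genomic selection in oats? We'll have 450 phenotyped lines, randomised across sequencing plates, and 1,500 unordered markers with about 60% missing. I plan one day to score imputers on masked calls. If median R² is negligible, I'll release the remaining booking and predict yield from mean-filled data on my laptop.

Plate effects are the usual concern, but your randomisation should keep them from tracking families.

Your schedule, though, hangs on a marker-by-marker score, when the product combines all the markers. Traces of information too faint to register separately can matter once summed. That is probably why imputers with dismal recovery can still improve prediction, whereas means make lines look more average than they are. You could cancel the very computation that would improve your selections.

In wheat, barley and maize, imputation tends to beat means most when gaps are plentiful and R² is at its worst. I'd suspect the same in oats, so don't release the time over a near-zero score. Time one random forest pass at 100 trees per marker, and book enough for ten. If that's unaffordable, try expectation maximization, typically tens to hundreds of times faster. Then allow time to compare imputed and mean-filled data on the same repeated folds, and choose by yield prediction.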